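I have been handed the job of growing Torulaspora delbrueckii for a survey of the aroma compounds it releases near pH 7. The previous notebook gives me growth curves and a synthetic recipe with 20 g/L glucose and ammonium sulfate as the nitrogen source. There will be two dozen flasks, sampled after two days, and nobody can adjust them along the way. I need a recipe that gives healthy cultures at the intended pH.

My instinct is to buffer hard against the acid from ammonium use, but even roughly 35 mM citrate-phosphate can badly delay yeast growth at neutrality. Going entirely to urea risks sluggish growth and rising pH.

So I will balance the two, using 2.5 g/L ammonium sulfate and 2.5 g/L urea. With their effects mostly cancelling, I should need just 16.5 mM Na₂HPO₄ and 1.8 mM citric acid. I will adjust the pH and sterilize by filtration to protect the urea. This species is untested, so I will first check pH and growth against our old medium.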